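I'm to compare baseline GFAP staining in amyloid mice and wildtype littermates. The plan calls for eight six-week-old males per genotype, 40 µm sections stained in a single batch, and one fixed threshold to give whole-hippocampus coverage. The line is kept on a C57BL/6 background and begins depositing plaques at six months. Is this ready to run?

Variation between staining runs is the obvious objection, but there will be only one run.

I'm more interested in my reducing a varied structure to one figure, since a strong local change fades when averaged with parts that stay put or go the other way. Geneticists meet this when a DNA-binding factor's effect in one cell type disappears in an analysis of the whole tissue.

In older amyloid mice, GFAP gathers around plaques and may decline elsewhere, so total coverage can sink below wildtype despite focal astrogliosis. Reports conflict, so at that age I'd check by size-filtering the same mask and comparing clustered with total coverage in each subregion.

But that split needs plaques for astrocytes to gather around, and my animals will be more than four months short of their first deposits. I'll run the plan as written, pooling positive area over outlined area to get one value per mouse.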